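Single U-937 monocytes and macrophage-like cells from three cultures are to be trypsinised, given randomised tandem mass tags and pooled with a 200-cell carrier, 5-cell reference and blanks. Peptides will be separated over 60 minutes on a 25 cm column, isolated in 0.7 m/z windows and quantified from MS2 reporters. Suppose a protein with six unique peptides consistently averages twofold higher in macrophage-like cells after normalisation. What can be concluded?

I first wonder whether the reporters really belong to this protein. A 60-minute separation is crowded, and even a 0.7 m/z window admits other peptides, whose reporters are indistinguishable at MS2. To create this result, though, contaminants strongly enriched in macrophages would have to accompany several of six peptides with different masses and retention times. That is unlikely. Mixed background usually sits near one to one and flattens differences. If it supplied, say, 30% of the monocyte signal and the same amount in macrophages, an observed twofold change would reflect a true change of about 2.4-fold.

I also consider leakage from the 200-cell carrier. It can inflate particular channels, but randomised tags spread that across both types, and the blanks show its size. It would not give a consistent cell-type difference across three cultures.

I would conclude that the protein really is more abundant in the macrophage-like cells, by about twofold as measured and possibly somewhat more because of ratio compression. That is a population average, relative to total protein if the normalisation equalises loading, so it need not mean twice the copies in every cell.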